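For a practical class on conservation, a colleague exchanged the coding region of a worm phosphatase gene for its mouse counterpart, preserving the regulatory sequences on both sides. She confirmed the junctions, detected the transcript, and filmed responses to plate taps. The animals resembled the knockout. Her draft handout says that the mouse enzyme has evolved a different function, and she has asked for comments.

Remake the strain before drawing that conclusion. After the native promoter, place GFP::T2A, the mouse coding sequence and the unc-54 3′ UTR, keeping the selection cassette downstream. That whole configuration lets one copy of human PTEN substitute at daf-18, where a correctly transcribed insert with both native flanks can mimic a knockout. Her transcript therefore does not establish adequate expression. The precedent is a single gene and the mechanism is unsettled, so she should film the new strain, wild type and a matched null together before rewriting the handout.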